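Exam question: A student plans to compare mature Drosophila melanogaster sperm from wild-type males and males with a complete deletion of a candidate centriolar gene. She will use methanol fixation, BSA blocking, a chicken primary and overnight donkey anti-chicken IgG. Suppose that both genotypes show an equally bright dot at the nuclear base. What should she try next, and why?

Model answer: A signal that outlasts its target must have another source. In indirect detection, either reagent may bind off target, and the image cannot distinguish them.

Here the secondary is the leading suspect. For unknown reasons, most tested goat and donkey IgG conjugates label the centriolar region of these sperm unaided. This could conceal a real difference between genotypes and lead her to discard a sound primary.

She should confirm this by omitting the primary on mature sperm, since earlier stages may show nothing, and then remove mammalian IgG from the stain. The few IgY and alpaca VHH conjugates tested spare this region, so an anti-IgY VHH or a directly labeled primary should work. For the latter, she can react 2 mg/mL carrier-free IgY in 0.1 M bicarbonate, pH 8.3, with a tenfold molar excess of NHS-ester dye for an hour, then desalt. Signal will be weaker. She should accept it only if both the deletion sperm and a mature-sperm control are blank, using VHH alone or nonimmune IgY matched for concentration and dye load.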